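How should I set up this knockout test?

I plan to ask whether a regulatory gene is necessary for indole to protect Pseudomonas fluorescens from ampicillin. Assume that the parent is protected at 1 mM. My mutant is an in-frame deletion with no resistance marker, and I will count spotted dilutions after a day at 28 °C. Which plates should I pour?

Best answer.

People usually worry about a marker altering antibiotic sensitivity, but your deletion carries none. What matters is that you are comparing two strains while knowing what suits just one. Equal treatment penalises whichever is further from its own best conditions. Stem-cell-derived lung cells, for instance, lose their identity when given the support cells that primary lung cells need, and so look like poorer copies than they are.

At the parent's 1 mM, your mutant might likewise look wholly unresponsive, exaggerating the gene's importance.

In P. aeruginosa, mutants can need less or more indole for protection, so check yours before calling the gene necessary. Find each strain's sharply inhibitory ampicillin dose. Then pour ten plates per strain: 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without ampicillin, boxing each concentration separately. If nothing protects, try 0.05 and, growth permitting, 2 mM.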